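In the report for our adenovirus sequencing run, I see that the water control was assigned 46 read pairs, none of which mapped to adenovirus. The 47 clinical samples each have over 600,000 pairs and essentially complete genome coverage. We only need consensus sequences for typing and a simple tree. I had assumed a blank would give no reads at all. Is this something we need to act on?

No, that is a clean blank, and you can go ahead with typing and the tree. Water controls usually collect a few reads from reagent background or index misassignment. Yours has less than 0.01% of the reads in any clinical sample, and none are adenovirus, so there is no sign of contamination that could affect your consensus sequences.

For your methods, simply record that the negative control yielded 46 read pairs, with none mapping to adenovirus.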